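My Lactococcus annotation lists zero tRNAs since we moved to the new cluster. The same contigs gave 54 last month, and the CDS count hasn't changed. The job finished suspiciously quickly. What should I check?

Most likely the tRNA finder is missing or crashing on the new cluster, and the pipeline is carrying on without it.

1. Search the log and stderr for the tRNA step (Aragorn in Prokka, tRNAscan-SE in Bakta), looking for "not found", permission or library errors.
2. Run that tool directly on your contigs inside a batch job, since compute nodes can differ from the login node. If it fails, load its module or reinstall it. For tRNAscan-SE, also check Infernal, the model paths and that TMPDIR is writable.
3. If it finds about 54, compare the old and new commands and versions for an option such as --notrna or --skip-trna, or a parsing mismatch.

Failing that, use a container of last month's pipeline version. Rerun everything annotated since the move, checking rRNA counts too.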